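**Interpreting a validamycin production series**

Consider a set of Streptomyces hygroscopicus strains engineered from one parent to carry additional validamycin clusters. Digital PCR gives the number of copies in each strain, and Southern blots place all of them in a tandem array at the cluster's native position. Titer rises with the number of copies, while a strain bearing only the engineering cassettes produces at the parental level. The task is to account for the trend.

The usual approach credits dosage, which can mislead when added clusters occupy another chromosomal site. A lone cluster at that site may equal the two-copy strain, so one must first delete the native cluster and measure the relocated copy alone. Experience varies between laboratories, and some see no benefit, so check each such strain directly.

In this series, however, every copy remains at the native position, and context is essentially constant. Proceed normally: plot replicate titers against measured copy number, include the cassette control, and attribute the rise to dosage.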